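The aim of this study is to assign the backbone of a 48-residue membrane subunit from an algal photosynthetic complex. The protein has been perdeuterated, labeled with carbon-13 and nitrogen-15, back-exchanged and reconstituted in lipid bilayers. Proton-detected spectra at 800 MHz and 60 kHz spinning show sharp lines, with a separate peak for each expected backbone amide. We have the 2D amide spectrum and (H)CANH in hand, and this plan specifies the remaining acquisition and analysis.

We will complete the six standard 3D spectra for CA, CO and CB matching, assign them with FLYA and inspect each resulting stretch. An additional 4D CO/CA pair or 3D nitrogen-linking pair is worth budgeting for chains near 280 residues, where overlapping amides obscure which carbons belong together and many neighbors fit each shift. Our chain has 48 residues with separate amide peaks, so every carbon signal can be traced to its own amide and candidate neighbors are few. We will therefore request time for the usual six only.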